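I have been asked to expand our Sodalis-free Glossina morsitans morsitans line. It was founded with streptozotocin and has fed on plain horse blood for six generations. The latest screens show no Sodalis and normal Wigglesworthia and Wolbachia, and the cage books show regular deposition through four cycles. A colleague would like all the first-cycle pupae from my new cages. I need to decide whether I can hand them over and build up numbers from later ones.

My plan depends on these females continuing to deposit, so what could stop them? If they were drinking streptozotocin at 2.5–20 µg/ml, I would expect atrophied ovaries and at most one larva each, however healthy their Wigglesworthia looked. Giving away the first pupae could then cost me the whole next generation. For founding a line, I would feed 0.5 µg/ml throughout and keep everything until it had been screened.

But this line has had plain blood for six generations. None of my females has met the drug, and the books already show that later cycles are productive. I can give the pupae away.

I will mate females three to four days after emergence, feed them about every other day and collect my own stock from cycle two onward. To size the cages, I will divide the number of pupae I need by the recorded later-cycle yield per starting female. I will also continue the fortnightly Sodalis checks by qPCR and culture, using ordinary stock as the positive control. This is a routine expansion.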